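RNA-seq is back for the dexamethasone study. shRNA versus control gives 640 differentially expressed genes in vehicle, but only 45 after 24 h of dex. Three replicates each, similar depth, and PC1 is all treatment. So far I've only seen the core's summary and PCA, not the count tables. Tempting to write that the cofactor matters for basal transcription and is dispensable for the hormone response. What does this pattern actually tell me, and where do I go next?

It tells you that fewer differences reach significance in dex, which doesn't yet make the cofactor dispensable. My first check would be whether it is still knocked down after treatment. Ask for the count tables and plot its normalized counts in all twelve samples. PC1 being all treatment is expected with dex and doesn't settle anything.

I'd work through the explanations in this order:

- The knockdown weakens in dex. If the cofactor rises in both lines, induction may be outrunning the hairpin. If it rises only in the shRNA line, suspect reduced hairpin expression or activity. Confirm by western, then use a knockout or degron if protein returns.
- The dex comparison is noisier. One outlier or swapped label can erase hundreds of hits with three replicates. Check sample correlations and a PCA of the dex samples alone, then correct any verified swap or add replicates.
- Dex really overrides the requirement. This is credible if the protein stays depleted, replicates are tight and the fold changes themselves collapse.

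The quickest way to separate lost power from a lost effect is to plot the shRNA log fold changes in dex against those in vehicle for the 640 genes. A slope near one means the effect persists, while a slope near zero means it has gone. Expect some shrinkage simply because you selected those genes in vehicle.

Then fit knockdown, treatment and their interaction in DESeq2 or edgeR. The interaction tests whether the hormone response changes, which comparing list lengths cannot do. Look at FKBP5, TSC22D3 and PER1 individually as well.

At the bench, I'd run qPCR at 0, 2, 6 and 24 h with about 1 and 100 nM dex, blotting for the cofactor alongside, because a late, saturating treatment can hide a requirement. Include a second hairpin or rescue, since some of the 640 may be off-target. If depletion holds and those responses are normal, you can write that the response tolerates substantial cofactor depletion.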